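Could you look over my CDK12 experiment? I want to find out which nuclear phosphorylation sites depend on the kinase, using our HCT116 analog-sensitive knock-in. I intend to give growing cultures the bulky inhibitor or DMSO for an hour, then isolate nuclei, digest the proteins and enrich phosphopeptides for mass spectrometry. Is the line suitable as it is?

Yes. This line needs extra kinase when isolated nuclei must tag substrates with an ATP analog, because that labeling is weak. Your inhibitor acts in living cells and you measure their own phosphorylation, so no analog labeling is involved. Adding kinase could alter the response you want to see.

Run replicate cultures, include wild-type cells with and without inhibitor, and harvest with phosphatase inhibitors. Read decreases as direct or indirect dependence on CDK12, remembering that CDK13 can mask some sites. Go ahead with the knock-in alone.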